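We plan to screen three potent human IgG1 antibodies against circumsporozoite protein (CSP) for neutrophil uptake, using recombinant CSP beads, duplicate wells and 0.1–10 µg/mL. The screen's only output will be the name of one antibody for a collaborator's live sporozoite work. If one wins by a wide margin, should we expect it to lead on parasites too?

**Best answer**

You're judging an intact target through an isolated ingredient, which can hide strength that depends on neighbouring molecules. Think of the nanobody that binds paired histones but neither one singly. CSP beads do understate potency, possibly because they lack the native coat's density. Activity can vanish on beads below 100 ng/mL yet be strong on sporozoites at 5 ng/mL.

That error matters when a concentration is transferred, and you are passing on only a name. Beads remain useful for picking the best antibody. The evidence is limited and small differences don't always carry over, but a clear winner should be expected to lead. Keep your usual bead range and send the winner.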